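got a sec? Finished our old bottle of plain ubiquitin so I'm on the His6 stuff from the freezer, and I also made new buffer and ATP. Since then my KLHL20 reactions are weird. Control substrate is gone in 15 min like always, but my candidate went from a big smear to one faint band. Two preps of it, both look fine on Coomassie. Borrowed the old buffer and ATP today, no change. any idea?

My bet is the His6-ubiquitin, as it's the one change you haven't undone. The tag can strongly impair modification of one substrate while sparing another of the same ligase, so your control doesn't clear it. Something that's gone by 15 minutes could also have slowed considerably without you noticing.

To see if that's happening with KLHL20, borrow some plain ubiquitin and run it beside the His6 at the same concentration, using one master mix and both substrates. Take samples at 0, 2, 5, 15 and 60 minutes. If the smear returns, order untagged, stick with it for anything you'll compare, and redo any weak or negative reactions since the switch.

The freezer stock could also be more dilute than labelled or contain imidazole or salt, especially if both substrates are slower with it. Compare it with the borrowed ubiquitin on a gel, since ubiquitin absorbs poorly at 280 nm, and include a desalted aliquot in the test. If that works at the corrected concentration, the tag is innocent. If you're detecting with anti-ubiquitin, blot for the candidate too, in case the antibody sees the two forms differently.

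If plain ubiquitin doesn't rescue it, thaw fresh E1, E2 and ligase and swap them in one at a time, since a fading enzyme would show up on the weaker substrate first. I wouldn't make a third candidate prep.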